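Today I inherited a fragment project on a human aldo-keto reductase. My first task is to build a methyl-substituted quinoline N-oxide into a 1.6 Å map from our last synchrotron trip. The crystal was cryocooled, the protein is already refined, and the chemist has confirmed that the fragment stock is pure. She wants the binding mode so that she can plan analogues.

A pure stock does not tell me what the irradiated crystal holds. This oxygen can move from nitrogen to carbon, apparently during collection, though evidence is limited. Fixed restraints could hide that, and checking only for oxygen loss would miss it. Before building, I will calculate a difference map with the pocket emptied of waters, orient the ring by its shape and methyl group, and find the oxygen. Density on nitrogen means N-oxide, while density on the adjacent carbon suggests the 2-quinolone. I will deposit the supported species and name the starting compound. If I cannot tell, I will retain the N-oxide and record the doubt.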